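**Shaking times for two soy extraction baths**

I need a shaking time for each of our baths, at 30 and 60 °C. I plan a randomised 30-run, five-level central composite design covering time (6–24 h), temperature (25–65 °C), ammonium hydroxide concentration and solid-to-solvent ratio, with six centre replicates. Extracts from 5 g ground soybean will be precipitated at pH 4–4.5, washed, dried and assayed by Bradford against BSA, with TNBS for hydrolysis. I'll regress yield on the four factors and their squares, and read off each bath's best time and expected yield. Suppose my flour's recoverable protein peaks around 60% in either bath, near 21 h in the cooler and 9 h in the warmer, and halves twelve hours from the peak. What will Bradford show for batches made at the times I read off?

I notice that the best time moves by 12 h between the baths, across a design only 18 h wide. Can the regression express that? With only the four factors and their squares, temperature raises or lowers the time curve but cannot move its peak. It must return the same best time for both baths, however good the data are.

The design is centred at 15 h and 45 °C, midway between the two optima. If the peak shifts roughly linearly with temperature, the fitted best time will be about 15 h, which is six hours early for the cool bath and six hours late for the warm one. Treating the peak as a parabola, a loss of 30 percentage points at twelve hours means a loss of about 7.5 at six. That gives roughly 52%, or about 50% for a bell-shaped peak.

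Would a confirmation batch expose this? Probably not. At the central time, the omitted time-by-temperature term is zero, and the temperature-squared term absorbs the loss at either side. The model will therefore also predict about 52%, and the batches will appear to validate it. The warning will instead be in the residuals at the factorial corners and the lack of fit against the centre replicates.

Bradford responds differently to soy protein and BSA, and poorly to small peptides. But I'm measuring washed, precipitated protein, so I expect mainly a common scale error, which would not move the optimum.

I expect both batches, shaken for about 15 h, to show roughly 50–53% on the scale where the peak is 60%, agreeing with the prediction while missing about an eighth of the recoverable protein. The same 30 runs support the full quadratic model, so I would refit with the two-factor interactions, especially time by temperature. That should give about 21 h at 30 °C and 9 h at 60 °C, each yielding near 60%.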